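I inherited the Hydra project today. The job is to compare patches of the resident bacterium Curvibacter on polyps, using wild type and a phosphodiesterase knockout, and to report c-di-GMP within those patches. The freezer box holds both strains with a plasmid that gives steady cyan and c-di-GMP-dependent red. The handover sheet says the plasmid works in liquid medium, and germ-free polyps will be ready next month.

I could get everything from one set of polyps, but would the plasmid treat both strains alike? The knockout should make more red protein. If that interferes with sticking together on the animal, I would record small patches and blame the mutation. Measuring in cyan would not save me, since the cells really would be scattered, and their ratio would be suspect too. Liquid medium tells me little about this.

So I need both strains with constitutive GFP alone. They get their own polyps, and the larger share, with the same dose and imaging time as the sensor groups. All patch areas and counts will come from them, empty polyps included.

I will compare the knockout's versions first, on area, number and compactness, and then wild type's. Where they match, I will outline in cyan and divide background-corrected red by background-corrected cyan. Where they differ, I will bring in constitutive mCherry as a tiebreaker, call the level on Hydra undetermined, and present culture values as indirect.

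The precedent is slim and its mechanism unproven. If both strains pass, I can use the sensor alone afterward.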